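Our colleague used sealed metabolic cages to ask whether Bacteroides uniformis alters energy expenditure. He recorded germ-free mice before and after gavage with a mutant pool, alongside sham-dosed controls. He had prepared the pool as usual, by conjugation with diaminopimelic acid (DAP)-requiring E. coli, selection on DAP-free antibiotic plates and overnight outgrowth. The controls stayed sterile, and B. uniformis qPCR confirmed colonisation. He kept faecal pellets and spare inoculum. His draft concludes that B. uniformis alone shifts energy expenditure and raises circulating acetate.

Test the pellets and inoculum for the E. coli donor before keeping that conclusion. A donor usually resists the antibiotic encoded on its transposon, which leaves only DAP starvation to remove it. Leftover DAP, cross-feeding or escape from auxotrophy could let it through. Little is known about how often that occurs, but E. coli capable of growing in an empty mouse gut commonly reaches a billion cells per gram. The sterile controls never received the pool, and the qPCR cannot see E. coli.

Begin with the pellets, because they show what the mice carried. Use shotgun taxonomic profiling, or E. coli qPCR at a minimum, with sham-group samples, extraction blanks and a donor-spiked control. Follow positives with donor-specific markers and culture to rule out DNA from dead cells. For each species, calculate reads divided by genome size, then divide by the sum of those values across bacteria. Multiplying by flow-cytometric cells per gram gives its load.

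Next, incubate the outgrown inoculum in air on agar with and without DAP. B. uniformis will not grow. Colonies confined to DAP plates suggest donor, and colonies without DAP suggest an escapee or another contaminant. Zero colonies from N library cells gives a 95% upper limit of about 3/N for the culturable donor fraction, so the pellets need testing regardless. A contaminated pool needs an independent counterselection that B. uniformis tolerates, followed by fresh checks of purity and insertion diversity.

Then revise the draft. Detecting only B. uniformis supports monocolonisation, with the detection limit stated. Finding donor means reporting a mixed exposure and both loads. If testing proves impossible, refer to "animals given the library" and acknowledge that carryover was not excluded.

Finally, if donor is present, treat acetate with particular caution because E. coli produces it. Plot both outcomes against donor load, without taking a flat relationship as reassurance. The stronger evidence would be reproducing them with pure wild type or a verified donor-free pool.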